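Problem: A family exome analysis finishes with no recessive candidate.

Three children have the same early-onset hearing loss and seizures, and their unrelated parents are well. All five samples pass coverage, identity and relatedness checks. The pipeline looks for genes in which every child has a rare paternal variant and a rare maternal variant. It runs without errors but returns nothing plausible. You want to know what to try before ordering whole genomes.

Possible cause: The pipeline needs both carrier parents to be called correctly. If either is wrongly reported as reference, which is likelier beside a homopolymer, the gene disappears. Permitting missing genotypes does not fix this.

Remedy:

1. Switch off parental conditions and disease-gene lists. Extract genes with at least two rare heterozygous coding or splice-region variants present in all three children.
2. Add parental calls as annotations. Review paternal-maternal pairs first, but retain variants assigned to neither parent.
3. View those sites in all five alignments, even at high genotype quality. Assess depth, alternate reads, strand balance and adjacent indels. A parent showing the children's pattern is a likely carrier. Treat low depth as unresolved, and suspect an artifact if unrelated samples show the pattern.
4. Exclude pairs on inheritance only when reads warrant it, and verify the remainder by Sanger sequencing of the family.

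Limits: Support for this fix is slim, so check why each recovered gene originally failed. It will not find deletions, homozygous causes or alleles uncalled in the children.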